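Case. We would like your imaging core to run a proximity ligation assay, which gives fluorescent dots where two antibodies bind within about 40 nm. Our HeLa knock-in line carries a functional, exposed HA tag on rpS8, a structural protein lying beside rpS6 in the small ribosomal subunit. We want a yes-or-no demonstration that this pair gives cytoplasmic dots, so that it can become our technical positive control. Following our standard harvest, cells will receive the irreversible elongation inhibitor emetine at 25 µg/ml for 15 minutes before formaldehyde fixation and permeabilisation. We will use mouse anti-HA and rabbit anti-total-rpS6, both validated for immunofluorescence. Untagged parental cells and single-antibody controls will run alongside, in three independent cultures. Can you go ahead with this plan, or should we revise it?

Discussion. The purpose is a technical positive control, so the question is whether anything could prevent genuine dots or produce convincing false ones.

Emetine is the first candidate, because it changes the state of the ribosomes just before fixation. It stalls elongation and holds ribosomes on mRNA, which could matter if the signal depended on nascent chains or on subunits joining. Here both targets are structural parts of the same small subunit. They remain neighbours in free subunits, monosomes and polysomes, and fifteen minutes of inhibition should not appreciably deplete such long-lived proteins. There is no reason to alter the harvest.

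Epitope access comes next. Two antibodies against adjacent proteins could obstruct each other, but the tag is exposed, both reagents work in immunofluorescence, and the antibody against total rpS6 should not depend on phosphorylation. HeLa cells contain millions of ribosomes, so even a small doubly labelled fraction should suffice. The mouse and rabbit hosts also suit standard probes.

That abundance raises the opposite possibility, that some dots will arise between neighbouring ribosomes or merge where signal is dense. Signal between ribosomes would undermine a claim of direct contact, but it is still true proximity and serves this purpose. Merging would hamper counting, which is not requested, and strong cytoplasmic signal over clean controls would still answer yes. Any nucleolar signal from assembling subunits would be easy to distinguish by position.

Nonspecific signal is already covered. Parental cells receiving both antibodies test whether the dots depend on the tag, the single-antibody samples test probe background, and three independent cultures test reproducibility.

None of these concerns survives as a reason for revision. Abundant cytoplasmic dots in the knock-in line, with few in the controls, are very likely, and the core can go ahead with the plan as written.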